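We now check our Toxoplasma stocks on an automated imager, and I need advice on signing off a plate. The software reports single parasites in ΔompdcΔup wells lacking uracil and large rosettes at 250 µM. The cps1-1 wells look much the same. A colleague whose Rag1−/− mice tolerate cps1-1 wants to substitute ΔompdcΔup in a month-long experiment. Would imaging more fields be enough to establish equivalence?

Your plate has no wells between zero and 250 µM, which is where these strains differ. More fields cannot fix that. ΔompdcΔup starts dividing on roughly thirtyfold less uracil, and high doses can kill Rag1−/− mice without reversion. Image both strains, washed twice, at zero and twofold steps from 0.25 to 512 µM. At 32 hours, find where mean parasites per vacuole first exceeds the zero control. If your stock responds far earlier, keep cps1-1. No cutoff is validated, so pilot any substitution for at least four weeks with humane endpoints.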